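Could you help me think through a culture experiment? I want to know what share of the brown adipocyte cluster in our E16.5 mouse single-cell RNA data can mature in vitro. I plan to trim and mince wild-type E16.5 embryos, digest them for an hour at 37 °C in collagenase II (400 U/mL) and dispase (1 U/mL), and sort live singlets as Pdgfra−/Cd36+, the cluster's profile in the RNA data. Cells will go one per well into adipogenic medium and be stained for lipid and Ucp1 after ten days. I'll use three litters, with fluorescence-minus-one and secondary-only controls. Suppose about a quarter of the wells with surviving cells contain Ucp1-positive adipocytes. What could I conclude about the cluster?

I picture a young brown adipocyte spending an hour in protease, waiting on ice, passing through a nozzle and landing alone. Digestion might trim surface Pdgfra and let precursors appear negative, but Pdgfra staining commonly survives these enzymes, so I doubt that dominates.

Who travels with it worries me more. In a minced embryo, capillary endothelium, macrophages and erythroid cells are also Pdgfra−/Cd36+. Brown fat is a small part of the tissue, so these cells could easily outnumber my adipocyte. Their staining is real, and neither staining control would expose them.

My cell then spends ten days without neighbours. If it is already lipid-laden and fragile, it may die and vanish from the denominator. Many blood and endothelial cells will die too, so the survivors represent neither the gate nor the cluster.

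I could conclude that some Pdgfra−/Cd36+ cells yield Ucp1-positive adipocytes, but not that a quarter of the cluster can mature. The true share could be much higher or lower. I would dissect the interscapular region, exclude CD31, CD45 and Ter119, and profile freshly sorted cells for cluster identity and starting Ucp1. I would then report positive wells per cell plated as well as per survivor.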